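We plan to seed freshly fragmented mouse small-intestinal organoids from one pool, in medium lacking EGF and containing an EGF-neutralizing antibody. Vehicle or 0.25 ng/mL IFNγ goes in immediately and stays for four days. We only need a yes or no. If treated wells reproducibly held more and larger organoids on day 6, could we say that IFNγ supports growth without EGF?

**Best answer:** You're treating cells that have just been roughed up, and responses to preparation can get attributed to the biology under study. In cotton, the bacteria used to deliver a reporter also switch on wound genes, muddying what counts as normal activity. Your version is that newly broken fragments establish less well in IFNγ, even at this dose, whereas those given 90 minutes to recover are spared.

Consider the direction, though. That effect pushes treated counts down, so it can create false inhibition or hide a benefit. You are supposing that they come out higher. Any early loss would mean IFNγ had won despite a handicap.

So yes, that outcome would show growth support under your conditions. Keep your schedule, compare number and area with vehicle, and report the positive answer.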